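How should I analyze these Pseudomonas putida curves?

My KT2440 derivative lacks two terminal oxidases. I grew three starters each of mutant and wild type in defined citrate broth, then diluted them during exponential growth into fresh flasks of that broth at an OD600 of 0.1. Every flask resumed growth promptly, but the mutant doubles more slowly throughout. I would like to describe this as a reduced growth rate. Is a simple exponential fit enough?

Fit ln(OD600) against time over each flask's exponential range, then compare the slopes between strains, treating each starter as one replicate. Doubling time is ln(2) divided by the slope.

The previous medium becomes a suspect when a respiratory mutant taken from rich plates will not start in defined broth. In that situation, you would try an agar version of the broth before claiming a defect. Your cells were already multiplying in the very liquid used for the measurement, so that step is unnecessary. Report the reduced rate with its confidence interval.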